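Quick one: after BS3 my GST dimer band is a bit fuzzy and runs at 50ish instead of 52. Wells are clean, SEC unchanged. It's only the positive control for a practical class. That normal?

Yes, that's normal. BS3 modifies a different set of lysines on each molecule, which broadens the band, and the links stop the chains unfolding fully in SDS, so the dimer often runs slightly fast. A gel can't reliably distinguish 50 from 52 kDa against markers anyway. With clean wells and unchanged SEC, it's ready for the class.

Run an untreated lane beside it so the students can see the shift from the 26 kDa monomer, and put "about 50 kDa" in the handout. Tell them to expect some leftover monomer too, since not every dimer gets linked.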